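Why can a convincing fit give a wrong number? I've been reading about plastics, which often absorb pollutants in a burst and then slowly. One exponential tied to zero swallows the burst by overstating its rate constant.

NMR of fats seems similar. With one decay function allowed per phase, nonexistent α crystals appear, probably because their term mops up what the function for the other crystals leaves over. Rigidity in one place corrupts an estimate elsewhere.

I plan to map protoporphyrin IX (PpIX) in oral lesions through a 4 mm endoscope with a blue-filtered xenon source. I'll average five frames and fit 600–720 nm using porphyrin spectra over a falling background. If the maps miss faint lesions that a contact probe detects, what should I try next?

My counterpart to the tied origin and the single decay is that falling background. Filtered lamps on surgical microscopes leak enough reflected light to reverse the slope, and I suspect that an endoscope could too. My error would probably be a loss, though, since the background would overshoot near the main PpIX peak. I might wrongly blame the camera.

I'll look for upward slopes in PpIX-free phantoms, then refit with a straight line allowed to tilt either way. Adding known PpIX signals to the blank spectra should reveal how much the old constraint costs. I'll accept pixels whose amplitudes exceed their individual 99.99% confidence half-widths, and compare those with the probe again.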